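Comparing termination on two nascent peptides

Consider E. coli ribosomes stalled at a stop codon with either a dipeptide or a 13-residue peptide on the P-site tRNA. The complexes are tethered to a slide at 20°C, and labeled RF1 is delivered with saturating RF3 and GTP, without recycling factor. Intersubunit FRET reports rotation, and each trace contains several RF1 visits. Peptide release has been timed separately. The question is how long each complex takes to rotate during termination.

Sort the visits before averaging anything. Only the visit that releases the peptide includes the slow activation that precedes a ribosome's first rotation. Later visits find it activated and lead to rotation in a fraction of a second. Pooling visits therefore shortens the mean, and adding peptide release to the later ones can underestimate it tenfold or more. Release lasts only about half a second, and saturating RF3 leaves activation just as slow.

Begin recording before delivering RF1, and continue for about six minutes at 100 ms per frame. Choose illumination that gives dye lifetimes around 300 s, since bleaching hides the longest waits. For each complex, average the interval from first binding to rotation. Subtracting the corresponding mean for later visits estimates the activation time.

Plan for first waits near 30 s with the dipeptide and 15 s with the longer chain. Run both at the same measured temperature, because a few degrees of warming could mimic that difference. These values are not established for full-length proteins or across stop codons, so measure any new complex directly.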